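How can an empty plot acquire a resident? Wildlife surveyors occasionally judge old droppings fresh, or place a distant call inside the boundary. Over repeated visits, these slips accumulate, and too many plots are scored as occupied.

Genotyping single nuclei from amplified transcripts can likewise yield too many mutants, even in lineages that should have none, possibly because copying and barcode errors create convincing molecules. Both methods give rare mistakes many chances to become discoveries.

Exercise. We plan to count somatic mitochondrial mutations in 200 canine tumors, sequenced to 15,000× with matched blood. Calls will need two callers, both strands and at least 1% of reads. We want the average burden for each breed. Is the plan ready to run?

Solution. Thousands of ordinary positions are searched for exceptions, with false calls unmeasured. In such searches, errors can outnumber real events. Each position is a plot, and each systematic misreading a false sighting, so burdens could come out too high.

In human tumors, artifacts rich in T>G can survive all these filters at 1–5%. For dogs this is a suspicion, so add a check first. Plot substitution types by strand at 1–2%, 2–3% and 3–5%, and compare them with your calls above 5%. Treat a pile-up near 1% as possible overcounting, especially with excess T>G. Use a 5% cutoff unless every added bin resembles the higher calls.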